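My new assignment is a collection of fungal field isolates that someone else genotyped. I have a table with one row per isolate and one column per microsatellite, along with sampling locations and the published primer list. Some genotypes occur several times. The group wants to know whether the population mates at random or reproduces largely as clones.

A column in a microsatellite table represents a primer pair, and two primer pairs can amplify the same piece of chromosome. The *Lecanosticta acicola* panel is my reminder: MD11 falls within MD1, and MD6 runs into MD10, leaving at most eight independent loci out of ten.

That matters because I intend to use r̄d, the standardized index of association. Its null distribution comes from shuffling each column separately, which mating cannot do to overlapping markers. Using the table as delivered could therefore manufacture evidence for clonality, and collapsing repeated genotypes would not rescue it. For L similarly variable markers with m fully redundant pairs, I expect an excess near m / [L(L−1)/2]. That is only a theoretical guide, so I will compare pruned and unpruned runs myself.

First, I will look for an assembly and align the primers to it, marking any nested, overlapping or adjacent products as one group. I cannot assume that markers on separate contigs are unlinked.

If there is no assembly, I will make a temporary clone-corrected table, run `pair.ia` in poppr, and tabulate alleles against each other. Sizes that always differ by the same amount would suggest a single repeat read twice. Unusually associated pairs are only circumstantial evidence, so I would label their removal a sensitivity analysis.

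Second, I will choose one representative per group. Trustworthy calls come first, fewer gaps second and diversity last.

Third, I will reassign multilocus genotypes with the reduced panel, see whether their accumulation curve saturates, and perform the final clone correction.

Fourth, I will call `ia` with 999 permutations on all isolates and on the corrected set, resting my answer on the latter.

Last, I will repeat with the other representatives. A signal that needs both partners points to the panel itself. One that survives either choice deserves testing within lineages, if numbers allow, because mixture can also produce association.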